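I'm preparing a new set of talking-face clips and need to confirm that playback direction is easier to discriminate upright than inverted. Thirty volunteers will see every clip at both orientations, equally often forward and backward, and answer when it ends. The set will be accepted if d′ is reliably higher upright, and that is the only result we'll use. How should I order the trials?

You have a very visible manipulation that, like reversal, makes things look unnatural, and such pairings can contaminate the answer. Mixing orientations can tilt upright faces toward "forward" and slow responses to inverted ones, probably through learned or natural response links and switching costs. Anyone interpreting criterion or reaction time should therefore use counterbalanced orientation blocks.

Your decision, however, rests only on d′, which separates discrimination from a preference for one answer, and the upright advantage appears with either arrangement. A criterion shift may well occur without changing your verdict.

Use an ordinary random shuffle. For each volunteer and orientation, calculate d′ = z(H) − z(F), where H and F are the proportions of "forward" answers to forward and backward clips, and make a paired comparison.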